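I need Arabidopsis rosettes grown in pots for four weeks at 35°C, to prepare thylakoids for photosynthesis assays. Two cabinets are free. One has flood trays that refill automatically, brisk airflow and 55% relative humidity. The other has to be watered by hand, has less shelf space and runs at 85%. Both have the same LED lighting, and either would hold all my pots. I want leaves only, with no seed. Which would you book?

People usually warn that such heat makes the plants sterile, but that costs you nothing when you only want leaves.

Your options really differ in whether they replenish water or slow its escape. Those aren't interchangeable at high temperature, where air can take up far more vapor. Once evaporation exceeds the rate at which water can be delivered internally, topping up the source does little good.

The flood trays would keep the roots wet, but the leaves above them would face a vapor pressure deficit of about 2.5 kPa, against roughly 0.8 kPa in the other cabinet. Expect plants in the first to stall or even die, probably from water stress, despite any cooling they get by transpiring. You would be short of tissue and might decide that 35°C was impossible.

Book the second cabinet and water by hand. To grow potted Arabidopsis for weeks above about 32°C, keep humidity at 80% or higher, which allows vegetative growth up to about 36°C. Establish the seedlings for seven days at 17°C before moving them. Meanwhile, leave a logger at pot height to make sure that the cabinet holds its humidity when hot. The threshold reflects practice in one laboratory, so send a few pots ahead and watch for new leaves. Then stay above 80% until you harvest at 25 to 30 days.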